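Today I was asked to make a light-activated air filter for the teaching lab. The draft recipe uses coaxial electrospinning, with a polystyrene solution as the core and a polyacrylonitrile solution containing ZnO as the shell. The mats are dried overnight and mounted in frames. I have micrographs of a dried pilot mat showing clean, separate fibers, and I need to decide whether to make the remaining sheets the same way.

Is there any reason to keep the oxide out of the spinning solution? There would be if I were spinning uncured silicone inside a temporary PVP shell. In that system, ZnO in the shell can give handsome fibers that end up as an almost airtight film after curing and washing, possibly because the particles interfere with crosslinking. I would then cure and wash first, and attach the ZnO under UV afterward.

My core, though, is polystyrene. It hardens as its solvent evaporates, and so does the polyacrylonitrile around it. There is no cure to disturb, and the shell stays on. The dried fibers in my pictures are therefore the same structure that will go into the frames, and a separate grafting step would solve no problem here.

I will keep the recipe, dispersing the ZnO thoroughly in the shell solution before spinning and drying the remaining sheets. Then I will run the ordinary filter checks of airflow, particle capture and dye breakdown, with an illuminated ZnO-free mat as the control.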